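An algal physiologist would naturally assume that cells with a good fluorescence ratio, Fv/Fm, are photosynthesising. After long darkness, though, the ratio can hold up with no measurable electron transport. It describes what the remaining machinery could potentially do, and never asks it to keep working in the light.

A stem cell biologist makes a similar bet on heart valve cells that stain correctly at the end of differentiation. Left alone, they can lose that identity, probably pushed by two of the growth factors used to make them. Both researchers have accepted a snapshot as proof of sustained performance. Now try a bacterium.

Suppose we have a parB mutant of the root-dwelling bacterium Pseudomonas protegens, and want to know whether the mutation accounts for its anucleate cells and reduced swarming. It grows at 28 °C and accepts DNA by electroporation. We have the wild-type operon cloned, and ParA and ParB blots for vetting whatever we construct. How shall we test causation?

Where is our snapshot? It's the blot. Like the ratio and the stain, it shows that the equipment is there, while our question concerns what that equipment does at every division. We could declare the gene replaced, see the defects persist, and acquit parB by mistake.

There is a specific reason to suspect this. In the relative P. aeruginosa, adding the operon by single crossover can give normal-looking levels of both proteins and leave segregation and motility defective. The evidence is slight, nobody knows the cause, and our species needs its own check.

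So design for full allelic exchange from the first day. Use a counterselectable marker such as sacB, resolve the integrant, and verify a clean wild-type locus by PCR and sequencing. Grow parent, mutant, integrant and revertant alike, count at least 5,000 cells each, and test swarming separately. The integrant will tell us whether the blot misleads here too, and the restored locus will be our main test of causation.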